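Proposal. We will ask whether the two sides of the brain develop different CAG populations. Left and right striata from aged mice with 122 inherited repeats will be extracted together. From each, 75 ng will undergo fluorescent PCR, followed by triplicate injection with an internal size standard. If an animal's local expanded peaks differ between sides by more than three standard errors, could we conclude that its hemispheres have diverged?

Review. Drift between capillaries is the usual objection, but the internal standard addresses it.

My concern is that the replicates share a starting event while the samples being compared do not. Repeats with a common constraint can agree closely and all be misleading, as when simulations of a circular peptide keep returning one wrong shape because none can cross the same energy barrier.

Each triplicate here is tied to its own PCR, so hemisphere is confounded with reaction and the standard errors are too small. Two aliquots from one side might pass your test. The proposed result would therefore not establish divergence.

Local expanded peaks shift and alter in height between PCRs even with roughly 10,000 genomes, possibly because amplification begins from few of them. As direct evidence is scant, please pilot about eight reactions on a few extracts. Then run at least three to five independent PCRs per side in every mouse. Report each peak's mean position and height, their standard deviations, and how often it appears. Claim a difference only where recurring peaks differ beyond the variation between reactions.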